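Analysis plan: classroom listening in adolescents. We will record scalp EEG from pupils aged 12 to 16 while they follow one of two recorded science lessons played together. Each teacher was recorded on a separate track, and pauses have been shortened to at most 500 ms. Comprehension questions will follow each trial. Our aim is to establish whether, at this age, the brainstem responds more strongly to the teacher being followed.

The main threat is cortical activity evoked by pauses. It varies with attention, and deconvolution smears it across zero lag, placing brainstem responses on unequal baselines. Simply reading peaks at short latencies could therefore yield a false effect.

**Design.** Every excerpt will be attended once and ignored once, in counterbalanced order. Balancing teachers would be insufficient, because different passages in one voice can evoke different amplitudes.

**Preparation.** We will filter continuous EEG causally at 30–2000 Hz with a first-order Butterworth filter, then epoch it and correct clock drift.

**Masking.** We will locate silences exceeding 490 ms in each track and zero the EEG wherever either teacher has one, even while the other talks. Timing will be preserved, and both conditions will use the same masked EEG. We will report the fraction zeroed, since heavy masking can shrink responses.

**Estimation.** Each regressor will be modeled auditory nerve firing, summed across characteristic frequencies and resampled to the EEG rate. Each condition's temporal response function will be `TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)]`, with the sum and mean over trials. X and Y are the regressor and masked EEG spectra, and b is inverse EEG variance, normalized to sum to one. We will shift the result later by the model's latency.

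**Checks.** Evidence on the shift is thin, so we will estimate its size and sign in our pupils from long negative lags, with and without masking. We will also average unmasked 1–20 Hz EEG around pause starts by condition, inspecting activity near 100 ms and after speech resumes. If separation persists, we will try extending the mask over the onset response, an untested remedy.

**Inference.** Once baselines agree, we will compare wave V, the 4–9 ms maximum. An enhanced cortical negativity near 100 ms will confirm attention. Bayes factors will assess null results, which cannot exclude effects invisible at the scalp.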